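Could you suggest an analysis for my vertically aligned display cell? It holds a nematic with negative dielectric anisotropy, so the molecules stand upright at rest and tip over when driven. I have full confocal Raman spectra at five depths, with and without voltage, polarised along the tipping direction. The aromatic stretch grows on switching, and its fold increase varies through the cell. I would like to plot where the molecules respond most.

Plotting those fold increases would present changes in light collection as molecular motion. Tipping alters the refractive index and therefore the focal volume, by an amount that varies with depth. First find a band of your nematic that stays constant as you rotate the polarisation on a uniform, untwisted planar sample. Divide the aromatic stretch by that band in every spectrum, then plot the driven quotient over the resting quotient, with propagated errors. Trust only the depth trend that survives. If no band qualifies, report that the raw increases cannot rank the depths.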